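Six days in artificial saliva can give etched tooth enamel, coated with a suitable peptide, a hard layer of aligned crystals. A concentrated calcium phosphate bath, meant to hurry things along, can leave a jumble instead, probably because mineral forms without the coating's guidance.

Growers of miniature lung tissues face a similar bargain. The forceful recipe for making gas-exchanging cells yields strong identity markers but, for reasons unknown, can produce tight, unhealthy clusters from which intact cells are hard to retrieve. In both fields, the more aggressive treatment can deliver less usable material.

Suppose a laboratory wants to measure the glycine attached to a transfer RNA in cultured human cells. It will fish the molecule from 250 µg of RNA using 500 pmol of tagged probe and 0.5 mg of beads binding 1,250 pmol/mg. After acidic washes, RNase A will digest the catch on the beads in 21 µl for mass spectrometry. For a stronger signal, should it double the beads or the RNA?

The first option intensifies a step that is already adequately supplied, since the beads can hold all the probe. They would be the richer bath or the harsher recipe, while the usable material is the glycine-bearing fragment freed by digestion. Less of it would suggest, falsely, that the RNA carried little glycine.

Analogy cannot supply the sizes, and experience with this assay is still slight. But surplus beads in so little liquid can erase most of the signal, probably by obstructing digestion, whereas twice the RNA gives somewhat less than twice the signal. The laboratory should stay at 0.5 mg of beads, just enough for the probe with a quarter to spare, and use 500 µg of RNA in every sample.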